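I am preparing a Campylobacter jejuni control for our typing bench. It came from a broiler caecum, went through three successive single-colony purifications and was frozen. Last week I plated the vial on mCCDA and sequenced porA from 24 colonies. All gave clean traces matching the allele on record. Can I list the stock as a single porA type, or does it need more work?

Yes, list it as a single type. Matching picks mislead when a mixed population, such as caecal contents, goes onto the plate, because some types can grow without being represented among the discrete colonies. That situation calls for deep sequencing of the sample and of all the plate's growth.

Your stock, however, descends from three rounds of single-colony purification, so the gut mixture has already been left behind. The clean, matching traces are an ordinary identity check, and it passed. Record the allele and passage history, and prepare your working aliquots.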